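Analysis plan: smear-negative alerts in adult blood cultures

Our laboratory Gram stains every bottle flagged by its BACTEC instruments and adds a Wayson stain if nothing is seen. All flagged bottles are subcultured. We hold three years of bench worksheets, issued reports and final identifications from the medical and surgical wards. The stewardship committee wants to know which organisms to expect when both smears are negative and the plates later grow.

We will estimate misses separately for each organism group at each stain. The overall isolate ranking is a poor guide, because staphylococci are common but rarely overlooked, whereas yeasts escape both smears often enough to outweigh their rarity.

1. Link initial Gram, Wayson and culture results, excluding quality control bottles. Take readings from worksheets, since issued Gram results may reflect rereading.
2. For each group, count isolates seen on the first Gram (G), only after Wayson (W), or on neither (M). Keep Candida albicans apart from other yeasts.
3. Report the rescue rate, W/(W+M), and double-miss rate, M/(G+W+M). The primary outcome is each group's M divided by total M.
4. Confirm that rescued, missed and no-growth cultures sum to all initially negative cultures.
5. Add earlier years if confidence intervals leave the ranking uncertain.

Our working expectation is that most double-negative bottles will grow nothing and that roughly half of the isolates will be yeasts, chiefly C. albicans. Evidence for that figure is limited, so our own estimate will replace it.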